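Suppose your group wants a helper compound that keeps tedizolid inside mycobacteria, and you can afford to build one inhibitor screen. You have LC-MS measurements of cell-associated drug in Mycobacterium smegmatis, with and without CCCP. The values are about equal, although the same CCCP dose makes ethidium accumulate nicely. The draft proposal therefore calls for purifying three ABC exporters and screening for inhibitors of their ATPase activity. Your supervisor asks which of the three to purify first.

Pick one now, and you may build your screen around the wrong family. CCCP can raise ethidium yet leave a drug unchanged even when genetics implicates a proton-driven pump. The evidence is narrow and the cause unresolved, so test your own candidates, with MmpL and other proton-driven transporters back among them.

Deplete each by inducible CRISPR interference for 18–24 hours, alongside a non-targeting guide. Fix half of each culture in 4% paraformaldehyde for one hour, which stops pumping but preserves gross envelope defects. Check fixation with ethidium, using 2%: CCCP should raise accumulation only in live cells, and a known wall defect should raise it in both.

Now measure tedizolid, and divide depleted by undepleted accumulation separately for live and fixed cells. A ratio above one only in live cells suggests efflux. If both rise, suspect permeability, possibly with efflux too.

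Finally, restore a guide-resistant gene with its operon partner, and compare a similarly expressed inactive mutant. Spend your screening budget on a transporter whose active form alone brings accumulation down.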